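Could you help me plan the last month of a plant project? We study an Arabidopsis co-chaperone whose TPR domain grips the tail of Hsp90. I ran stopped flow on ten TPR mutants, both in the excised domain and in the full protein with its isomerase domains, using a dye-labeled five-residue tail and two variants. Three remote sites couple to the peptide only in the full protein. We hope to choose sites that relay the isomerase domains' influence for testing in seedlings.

Calling those three sites relays now could assign to the isomerase domains something peculiar to your labeled pentapeptide complex. Remote couplings can fade when a ligand is extended, despite nearly unchanged affinity and agreement between peptide variants. The evidence for this is narrow, so test your own protein before raising plants.

1. Order a labeled tail of about fifteen native Hsp90 residues, with matching variants.
2. Spend most of the month remeasuring the three candidates and two uncoupled sites in both constructs, replicating complete cycles.
3. Check whether the number of kinetic phases changes, and form koff/kon within one conformation.
4. Evaluate RT ln[(Kp × Kl)/(Kw × Kpl)], with the two single-mutant Kd values above the line and the wild-type and double-mutant values below. Excess weakening comes out negative.
5. Subtract excised-domain from full-protein values, with propagated errors. Advance sites whose difference clearly exceeds roughly 0.2–0.3 kcal/mol with both tails.

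If a difference fades, report it as particular to the short tail. Competition with unlabeled tails of both lengths would show whether length or dye placement was responsible.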